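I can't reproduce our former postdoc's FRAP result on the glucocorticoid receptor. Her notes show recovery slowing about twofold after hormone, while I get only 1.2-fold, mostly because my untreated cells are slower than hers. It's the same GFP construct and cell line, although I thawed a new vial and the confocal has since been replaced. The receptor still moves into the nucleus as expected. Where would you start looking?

I would start with whether your untreated cells are already seeing steroid. Ordinary serum contains glucocorticoids, the amount varies by lot, and partial activation would slow your baseline and shrink the fold change. Check whether she used charcoal-stripped serum. Then compare your usual medium with 24 hours in phenol-red-free medium containing stripped serum, each with and without 100 nM dexamethasone for 30 to 60 minutes, or her hormone and dose. Untreated receptor should be mostly cytoplasmic, so substantial nuclear signal is a useful clue. Normal translocation after hormone doesn't exclude this. Use fresh dishes and separate reagents for controls, as traces of dexamethasone are enough to matter.

The new confocal is a close second. Unliganded receptor recovers quickly, so a longer bleach, larger effective spot or slower first frame can inflate its half-time while barely affecting the slower, treated curve. Get the settings from her raw files and match the bleach size in microns, bleach duration, frame interval and temperature. Laser percentages don't transfer between instruments, so match bleach depth instead. Run free GFP too. If it recovers hardly faster than your untreated receptor, your acquisition is probably limiting, and you should shorten the bleach and scan a smaller region.

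Third, check expression and cell selection. Overexpression can saturate binding sites or push unliganded receptor into the nucleus. Plot half-time against brightness, use the dimmest cells that give clean curves, and confirm that she bleached the same compartment in untreated cells.

Before booking time, put a few of her raw curves through your analysis, since different normalisation or fitting could explain the gap for free. The medium comparison and free GFP control then fit into one afternoon. If stripped serum restores the fast baseline, you have your answer. If none of this helps, test for mycoplasma and thaw a vial closer to her passage number.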